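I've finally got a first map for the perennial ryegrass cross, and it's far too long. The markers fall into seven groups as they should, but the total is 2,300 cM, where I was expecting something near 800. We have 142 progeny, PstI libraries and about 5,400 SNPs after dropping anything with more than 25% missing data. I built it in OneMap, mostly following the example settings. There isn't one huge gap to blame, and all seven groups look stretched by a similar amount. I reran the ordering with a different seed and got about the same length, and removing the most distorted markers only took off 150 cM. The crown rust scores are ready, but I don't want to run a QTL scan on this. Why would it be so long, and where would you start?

My best bet is genotyping error, particularly heterozygotes called as homozygotes at low depth. Each wrong call can look like two crossovers, and across 5,400 markers even an error rate below 1% can explain your excess. That also fits the even stretching and the lack of response to reordering.

Start with one group, keep its order, and re-estimate distances with a higher error probability. OneMap's default is 0.00001, far too optimistic for GBS. Try global_error = 0.05 in create_probs, then rerun map, and compare with 0.01. If the length collapses, errors are the main cause.

Then go back to the VCF. Set calls below about 10 reads or GQ 20 to missing, require well-supported parental genotypes, and tighten missingness to 10 to 15%. Keep one SNP per tag, remove loci with excessive depth or consistently skewed allele balance, which suggest paralogues, and bin redundant markers. Around 1,000 to 1,500 good markers is ample for 142 progeny.

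Next, count crossovers per plant. You expect roughly one per chromosome from each parent. If a few plants stand far above the rest, check their depth, heterozygosity and parentage, and drop poor samples or off-types. Mixed tillers from neighbouring plants are an easy way to get these in ryegrass.

If it is still long, suspect local order or phase, since a second seed can give an equally poor order. Inspect the recombination fraction heatmaps, compare with a ryegrass reference, and build the two parental maps separately, because markers informative in opposite parents give no direct linkage information about each other.

Should depth filtering leave too few markers, switch to Lep-MAP3, which works from genotype likelihoods. I would run the rust scan once the heatmaps are clean and the length settles around 700 to 1,000 cM, without pruning just to reach 800.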